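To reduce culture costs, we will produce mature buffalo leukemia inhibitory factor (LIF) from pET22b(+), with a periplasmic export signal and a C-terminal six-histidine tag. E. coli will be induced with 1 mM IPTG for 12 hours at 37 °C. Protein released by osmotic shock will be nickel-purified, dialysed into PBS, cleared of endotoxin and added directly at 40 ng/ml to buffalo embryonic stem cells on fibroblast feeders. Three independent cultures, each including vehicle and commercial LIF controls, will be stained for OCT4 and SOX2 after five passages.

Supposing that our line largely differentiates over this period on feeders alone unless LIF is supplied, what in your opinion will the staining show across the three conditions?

If commercial LIF maintained the colonies and vehicle did not, yet the homemade protein failed, the fault would lie in something neither control examines: how much of the nominal 40 ng/ml is active.

Strong induction at 37 °C could drive much of the LIF into inclusion bodies. However, osmotic shock leaves those behind and recovers mainly soluble protein from the periplasm, where the signal peptide is removed and LIF's three disulfides can form. Because dosing follows purification, aggregation should cost yield far more than potency.

The histidine tag could also interfere with folding or receptor binding, but it is a short extension at the end of a stable four-helix bundle and is unlikely to cover either receptor site. LIF is commonly effective at roughly 10 ng/ml or less, so about three quarters of the activity or more would have to be lost before maintenance suffered. Neither mechanism is likely to do that.

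After five passages, both recombinant and commercial LIF cultures should therefore contain compact colonies with broadly similar nuclear OCT4 and SOX2 staining. Vehicle cultures should be largely flattened and differentiated, with weak or absent staining apart from a few residual positive patches.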